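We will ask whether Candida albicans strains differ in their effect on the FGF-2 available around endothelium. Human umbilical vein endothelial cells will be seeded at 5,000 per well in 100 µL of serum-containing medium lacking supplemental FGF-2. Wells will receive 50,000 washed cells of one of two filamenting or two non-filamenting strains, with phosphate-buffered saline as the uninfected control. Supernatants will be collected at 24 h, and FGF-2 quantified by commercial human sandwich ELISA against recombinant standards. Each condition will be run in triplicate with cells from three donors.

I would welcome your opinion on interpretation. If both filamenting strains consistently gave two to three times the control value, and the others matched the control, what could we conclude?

Let's start with what makes colour in this ELISA: something soluble has to bridge two antibodies against human FGF-2. Could fungal material do that? The wells will hold a lot of fungus by 24 hours, and hyphae shed different proteins from yeast. But Candida has no known FGF-2 counterpart, so an unrelated product would have to bind both antibodies, in competition with serum proteins, well enough to equal or double the whole control signal. That is unlikely. Without endothelial cells, we would expect all four strains to read like medium alone. Any background from the serum is shared by every well.

Now let's ask how real FGF-2 gets into the supernatant. It lacks a conventional signal peptide, and endothelial cells keep most of it inside themselves or bound to heparan sulfate on their surfaces and matrix. We start with ten fungi per cell, and a day of hyphal invasion at that dose will probably cause substantial injury. Because the stored pool is much larger than the free pool, leakage could readily supply a two- to threefold rise. We could therefore see exactly this pattern with no extra synthesis or regulated secretion at all.

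Does that undermine our answer? We asked about the FGF-2 available around the endothelium, and release from injured cells is a recognised way for it to become available. Damage would explain the difference without making it false. We would need LDH release and cell-associated FGF-2 measurements if we went on to ask about the route.

So we can conclude that these strains differ: the two filamenting strains raise soluble, immunoreactive FGF-2 two- to threefold at 24 hours, while the other two cause no detectable net change. The effect tracks filamentation among these four strains, quite plausibly through injury. Whether filamentation itself is responsible, and whether the released protein is active, remain separate questions.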